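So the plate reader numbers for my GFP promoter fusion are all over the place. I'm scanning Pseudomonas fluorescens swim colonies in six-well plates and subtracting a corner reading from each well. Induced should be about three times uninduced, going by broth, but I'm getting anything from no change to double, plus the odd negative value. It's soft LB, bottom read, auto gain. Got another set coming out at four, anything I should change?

Yes, turn off auto gain and stop subtracting the corner reading. Auto gain can rescale each plate, making separate reads incomparable. The edge of a well has different optics and agar depth, and may already contain swimmers, so it can easily give you negative values. LB also fluoresces strongly in the GFP channel, which magnifies both problems.

Before four, pour a blank plate with the same soft LB and volume. Set the gain on your brightest induced well to about 70% of maximum, then keep it and the focal height fixed. Use roughly 485 nm excitation and 515 to 520 nm emission, as your reader allows. Bottom read is fine. Scan the same grid in every well, staying clear of the walls, and subtract the blank at matching positions.

Scan OD600 on that grid too, with the lid off or free of condensation. Divide summed, blanked fluorescence by summed, blanked OD over the colony, since a colony that spreads farther can look dimmer at the same expression level. Save the raw values, and reread the earlier plates if you still have them, just to see whether the scatter shrinks.

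For the next batch, put induced, uninduced and promoterless controls on each plate, with an uninoculated well. The promoterless strain matters because P. fluorescens can make fluorescent pyoverdine, and that background shrinks your fold change. If the signal is barely above the blank, switch to a defined soft agar with enough iron to suppress pyoverdine.

As a check today, take equal plugs from the advancing edge after scanning, disperse them in PBS, spin down and wash the cells, and read fluorescence per OD in a black, clear-bottomed 96-well plate, pooling plugs if needed. If threefold induction returns, the scan was the problem. If you consistently get less, it may be real, because a swim colony mixes growth phases and oxygen levels in a way that shaken broth doesn't.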